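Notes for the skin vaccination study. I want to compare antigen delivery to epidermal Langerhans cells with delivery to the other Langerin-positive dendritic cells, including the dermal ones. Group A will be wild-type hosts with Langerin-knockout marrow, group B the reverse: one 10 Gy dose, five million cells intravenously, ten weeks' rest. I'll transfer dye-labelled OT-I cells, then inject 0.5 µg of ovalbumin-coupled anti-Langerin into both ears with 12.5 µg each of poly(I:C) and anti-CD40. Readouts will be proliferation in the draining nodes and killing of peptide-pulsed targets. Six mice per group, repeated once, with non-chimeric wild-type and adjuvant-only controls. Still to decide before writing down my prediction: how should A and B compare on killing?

The comparison depends on which cells the marrow replaces. Could the populations end up mixed? Langerhans cells resist irradiation and renew locally, staying overwhelmingly host-derived without skin inflammation or graft-versus-host disease. Other Langerin-positive dendritic cells turn over from marrow within weeks. With strain-matched marrow, 10 Gy and ten weeks' rest, minor carryover should not reverse the comparison, and adjuvant comes too late to cause meaningful replacement.

A therefore targets Langerhans cells, while B targets the dermal and node-resident cells, which are much better at cross-priming cytotoxic responses. OT-I cells may divide in both without becoming equally good killers. I predict stronger killing in B, approaching wild-type, and weaker killing in A.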